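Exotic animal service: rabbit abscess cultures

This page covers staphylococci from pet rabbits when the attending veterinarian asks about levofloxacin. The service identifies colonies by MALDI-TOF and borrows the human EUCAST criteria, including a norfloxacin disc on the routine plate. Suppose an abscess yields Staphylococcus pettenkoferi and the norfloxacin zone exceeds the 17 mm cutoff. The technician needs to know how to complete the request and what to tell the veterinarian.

1. Measure the levofloxacin MIC by broth microdilution before answering. Resistant S. pettenkoferi can pass the norfloxacin screen. This is known in European human clinical isolates tested with Bio-Rad discs, so assume rabbit isolates need the same precaution.
2. Do this at every zone size. A pass well below the usual 36 mm is a warning, but diameter is not a validated way to select isolates.
3. Give the veterinarian the MIC and its category under the human criteria: resistant above 1 mg/L, or susceptible at increased exposure above 0.001 up to 1 mg/L.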